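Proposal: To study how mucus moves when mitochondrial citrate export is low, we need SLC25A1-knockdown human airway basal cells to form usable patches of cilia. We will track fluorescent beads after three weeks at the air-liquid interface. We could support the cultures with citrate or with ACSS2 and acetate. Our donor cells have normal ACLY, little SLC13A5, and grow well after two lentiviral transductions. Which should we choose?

Review: The burden of a second vector is the obvious concern, but your cells tolerate that. I am more interested in the assumption behind the second option, that a metabolite will do the same job whichever enzyme makes it. A cell is not a stirred flask. Different routes to one product probably supply pools with different uses, so the total can rise while the process you care about stays deprived.

Here the product is acetyl-CoA, the native route runs through exported citrate and ACLY, and the process is commitment to a ciliated fate. You could end up with plenty of acetyl-CoA and too few cilia to move beads, and then blame poor transport on the mucus.

In these cells, ACSS2 does raise total acetyl-CoA, yet with acetate it leaves ciliation lower than the knockdown alone. Separate pools are only the likely explanation, since excess ACSS2 may itself be harmful, but either way you should choose citrate. Use your second vector to express SLC13A5, because citrate needs a transporter to enter. Grow those cells with and without added citrate, and confirm that intracellular citrate rises. Expect partial recovery with both, and none with the transporter alone. Score ciliated area at three weeks on every insert used for beads, and compare transport between regions of similar coverage.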